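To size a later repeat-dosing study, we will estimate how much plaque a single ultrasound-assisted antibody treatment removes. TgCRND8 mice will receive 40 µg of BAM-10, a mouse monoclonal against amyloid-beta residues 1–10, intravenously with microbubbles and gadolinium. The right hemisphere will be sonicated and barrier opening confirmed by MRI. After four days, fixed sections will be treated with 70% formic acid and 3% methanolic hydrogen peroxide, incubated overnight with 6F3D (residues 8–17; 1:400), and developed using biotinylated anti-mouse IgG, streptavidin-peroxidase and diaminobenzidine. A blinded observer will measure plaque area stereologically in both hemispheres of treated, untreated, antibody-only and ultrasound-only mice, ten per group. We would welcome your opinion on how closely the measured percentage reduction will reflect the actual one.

My first thought is that the epitopes overlap at residues 8–10, so bound BAM-10 might hide plaques from 6F3D. The dose is about 270 pmol, and if roughly 0.1–1% enters the sonicated hemisphere, that gives 0.3–3 pmol against hundreds to thousands of picomoles of deposited amyloid-beta. Even allowing for concentration on plaque surfaces, sectioning exposes the interiors, and 70% formic acid denatures bound antibody and uncovers fresh epitopes. To shrink the measured area, masking would have to push whole plaque regions below detection after overnight incubation and amplification. I find that unlikely.

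I also wonder about the anti-mouse secondary detecting BAM-10 or leaked endogenous IgG. Any surviving on plaques would mark objects that I'd count anyway. Diffuse IgG could raise background, but the barrier largely closes within hours to a day, leaving about three days for clearance, and a faint haze hardly resembles dense plaques. The ultrasound-only group and a section without primary would reveal it.

I'd therefore expect the measured percentage to track the actual reduction in plaque area closely, with staining bias smaller than the variation between mice. I'd use the right-versus-left difference, compared with the controls, and its confidence interval to size the repeat-dosing study.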